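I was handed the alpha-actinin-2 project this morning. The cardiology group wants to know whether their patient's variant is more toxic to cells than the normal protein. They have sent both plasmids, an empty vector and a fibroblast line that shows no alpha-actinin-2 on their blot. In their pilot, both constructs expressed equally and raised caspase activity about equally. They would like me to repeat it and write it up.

I need to run all three plasmids with and without prior knockdown of whichever nonmuscle actinin is abundant here, so I will blot for actinins 1 and 4. Added wild type could be toxic on top of those paralogs, hiding a real difference. That is only a possibility until tested.

I will keep the knockdown mild enough for healthy vector cells and normalize to vector within each siRNA. If wild-type toxicity disappears and the variant's persists, that points to a toxic gain of function. Repeating the pilot alone could never clear this variant.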